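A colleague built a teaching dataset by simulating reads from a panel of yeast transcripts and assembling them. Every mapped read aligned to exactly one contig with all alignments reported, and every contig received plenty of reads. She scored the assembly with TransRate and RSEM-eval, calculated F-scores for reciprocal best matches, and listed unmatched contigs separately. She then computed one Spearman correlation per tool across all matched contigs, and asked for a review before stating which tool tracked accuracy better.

Keep all the matched contigs and compare the two correlations directly, as she has done. Use average ranks for ties. To attach uncertainty, resample contigs with replacement, calculate both coefficients on each resample, and take the central 95% of their differences. Report that interval with the coefficients and the number of contigs.

Such a comparison can mislead when contigs compete for multimapping reads. An accurate contig contained in a longer one may then be left without reads and fall to the lowest score, and a mass of these can determine the ranking. That circumstance calls for results both with and without the bottom-scored rows.

Here, however, each mapped read has only one possible destination and all contigs are well supported. Nothing has lost its reads to a competitor, so there is no reason to add a filtered analysis. Any low scores are part of the grading she set out to assess.

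Her approach is sound. If the interval excludes zero, she can name the better-correlated tool for this assembly. Otherwise, she should report no clear difference.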